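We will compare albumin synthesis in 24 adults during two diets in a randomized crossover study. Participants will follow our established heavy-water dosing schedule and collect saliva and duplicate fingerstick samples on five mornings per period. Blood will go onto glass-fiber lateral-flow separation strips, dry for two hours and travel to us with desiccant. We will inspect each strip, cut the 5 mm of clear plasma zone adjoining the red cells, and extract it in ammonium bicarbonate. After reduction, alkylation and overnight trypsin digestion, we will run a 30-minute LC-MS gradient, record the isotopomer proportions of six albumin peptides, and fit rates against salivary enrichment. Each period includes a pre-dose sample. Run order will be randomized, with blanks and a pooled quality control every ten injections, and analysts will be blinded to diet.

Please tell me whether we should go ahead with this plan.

The feature that gave me pause was the cut beside the red cells. Proteins can distribute unevenly along a separation strip, and that position will vary with hematocrit and drop volume. This would matter for albumin concentration, but you are measuring isotopomer proportions within each peptide. Lightly deuterated and unlabeled albumin should migrate and extract alike, so variable recovery cancels.

Quantity is also comfortable. Even one microlitre of plasma holds about 40 µg of albumin, many times what an injection needs. Slight hemolysis would add hemoglobin peptides, but inspection should catch gross cases, and interference is unlikely to shift six albumin peptides together. The label sits in stable carbon-hydrogen bonds, so drying, shipping and digestion should not wash it out.

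The signal looks adequate as well. Albumin turns over at roughly 4% a day, so about a quarter is replaced in a week. Assuming body water enrichment near 1% and twenty or so labeling sites per peptide, the monoisotopic share should fall by around 4 to 5% of its starting value, well above ordinary measurement scatter for such abundant ions. Deamidation during overnight digestion could mimic a one-dalton gain, but those forms usually separate chromatographically, and the pre-dose samples receive the same treatment.

Carryover between periods is likely, since albumin's half-life is nearly three weeks. However, the second pre-dose sample gives the fit its starting enrichment, saliva tracks the remaining precursor, and diet order is randomized. Instrument drift is covered by the randomized runs and pooled control. I cannot judge power without the expected diet effect, though I see little risk that the sampling method would favor either diet.

Yes, go ahead with the plan as written.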